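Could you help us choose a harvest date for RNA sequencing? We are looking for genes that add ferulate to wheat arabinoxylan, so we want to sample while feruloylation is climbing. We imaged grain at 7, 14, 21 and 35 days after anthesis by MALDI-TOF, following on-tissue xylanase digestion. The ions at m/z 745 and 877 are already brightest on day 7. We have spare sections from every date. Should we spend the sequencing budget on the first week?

Please reimage with acetylxylan esterase in the digest before choosing. Your day 7 signal may be largely due to acetate.

At that age arabinoxylan carries many acetyl groups, giving strong fragments at 743 and 875. Their M+2 isotopes, around 10% of the parent peaks, fall about 0.01 Da from your much weaker ferulate ions. Unless you have resolving power near 70,000, you are adding the two together, and could sequence the wrong week.

1. Obtain an acetylxylan esterase, for example from family CE6, and test that it does not hydrolyse a feruloylated standard. Avoid alkaline deacetylation, which destroys the ester you want.
2. Desalt it and your GH11 xylanase into water. Use the mixture on all four dates, since deacetylation enlarges the unmodified pool that forms your denominator.
3. Apply a fine spray at 0.3 µL/mm², initially with about 5 U/mL xylanase. Hold the slides at 40 °C in saturated humidity for three hours.
4. Titrate the esterase upward on day 7 tissue until no 42 Da series remains.
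5. Run an adjacent section from each date without esterase. The intermediate ages are poorly characterized, and this will tell you how long the interference lasts.
6. Spray the same quantity of xyloglucan heptasaccharide on every section as an internal standard. Young tissue can give many times more signal for equal material, which also favours day 7. Finish with DHB and equimolar dimethylaniline.
7. Look for loss of 743 and 875 with retention of 745 and 877. Where a parent survives, deduct its calculated M+2 intensity and put little trust in a small difference.

Now plot feruloylated over nonferuloylated signal against date. This is a relative index, as ionization differs between the classes, but it will serve for timing. Sequence just before and across the interval where it rises.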